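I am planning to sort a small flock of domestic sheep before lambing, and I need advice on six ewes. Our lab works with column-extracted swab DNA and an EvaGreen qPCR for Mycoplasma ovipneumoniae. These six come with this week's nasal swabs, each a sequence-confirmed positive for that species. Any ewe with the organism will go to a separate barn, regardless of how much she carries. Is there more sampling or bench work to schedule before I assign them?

No, you can assign all six on the nasal results.

Extra work is called for when you want to trust a negative. Column extracts of sheep swabs can inhibit a dye-based qPCR for this organism, and where they do, testing undiluted nasal DNA misses most infected animals. For sheep of unknown status, I would therefore swab the nasopharynx, run each extract undiluted and at 1:10, and cross-check negatives by conventional PCR with sequencing of any product.

Your ewes already have sequence-confirmed positives. Inhibition can hide target DNA, but it does not create an M. ovipneumoniae sequence. Sequencing also deals with the separate concern that a related mycoplasma can give a false positive in a 16S PCR. And because your housing rule depends only on presence, a better estimate of load would change nothing.

A deeper swab would mean handling pregnant ewes again, and a diluted well would spend reagent on a question you have answered. Match the ear tags to the reports, record the six as positive and move them to the separate barn.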